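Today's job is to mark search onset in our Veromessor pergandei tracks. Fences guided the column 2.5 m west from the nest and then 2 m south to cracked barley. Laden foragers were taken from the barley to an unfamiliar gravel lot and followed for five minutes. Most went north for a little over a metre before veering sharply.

The column had a corner, so that veer could be the eastward leg starting, even without trail odour or known scenery. A metre or so is no objection, since switching can happen at 40–80% of the distance.

I will measure headings from each veer and apply Rayleigh's test, multiplying ant count by squared mean resultant length. If they cluster, and the mean's 95% interval includes east but excludes the direct line to the fictive nest, I will read that as retracing. I will mark search only where subsequent headings scatter.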